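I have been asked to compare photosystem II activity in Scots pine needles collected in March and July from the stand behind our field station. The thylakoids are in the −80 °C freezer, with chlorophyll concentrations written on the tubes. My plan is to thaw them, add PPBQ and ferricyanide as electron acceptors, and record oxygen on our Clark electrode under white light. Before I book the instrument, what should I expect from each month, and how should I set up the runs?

The electrode will give me production minus consumption, and that matters because freeze-thawed pine thylakoids can take up oxygen in the light even with both acceptors present. In air-saturated buffer, my July traces could rise and then turn downward. The uptake is stronger in early spring, so my March traces could go negative, and I might write off working PSII as dead. Subtracting a dark baseline won't rescue me, since this uptake is driven by light.

Flavodiiron proteins at photosystem I may be responsible, or possibly Mehler chemistry. I don't have to settle that, because removing the oxygen beforehand is known to help in Scots pine. Doing it for every sample is the part I most need to get right.

For each run, I will put 500 µL of thylakoid storage buffer in the chamber at 10–12 °C, with 250 µM PPBQ and 500 µM ferricyanide. I will bubble nitrogen until the oxygen signal reaches zero, then add thylakoids containing 50 µg of chlorophyll. The sample brings oxygen in with it, and a workable fix is another 8–10 seconds of bubbling, until the reading is zero again. Then I will stop the gas, seal the chamber and illuminate for 60 seconds at 800 µmol photons m⁻² s⁻¹.

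Under these conditions I expect July to climb to a late plateau, without the downturn, and March to show slow net evolution. The oxygen they make could feed uptake again, so I must call the yields net values. If I am asked for rates, I will look for bending in each trace and first try a drift-corrected slope from an early linear stretch.

Purging costs only minutes. I will book a nitrogen line along with the electrode, purge both months identically, and compare their net yields.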